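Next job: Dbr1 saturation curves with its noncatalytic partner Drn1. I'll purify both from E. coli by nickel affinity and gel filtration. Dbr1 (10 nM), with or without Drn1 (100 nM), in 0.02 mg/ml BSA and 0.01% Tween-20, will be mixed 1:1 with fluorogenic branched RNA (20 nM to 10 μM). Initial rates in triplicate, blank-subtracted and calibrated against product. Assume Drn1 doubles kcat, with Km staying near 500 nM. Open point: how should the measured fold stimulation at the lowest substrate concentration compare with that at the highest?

Michaelis–Menten analysis was developed for dilute enzymes acting on abundant small substrates, and assumes that free substrate is close to total substrate. Here, mixing gives 5 nM Dbr1, 50 nM Drn1 and, if the quoted range is before mixing, 10 nM to 5 μM RNA. The lowest substrate concentration is only twice the enzyme concentration, but depletion by binding depends on enzyme relative to Km. At 5 nM against 500 nM, only about 1% of the RNA is enzyme-bound, which is negligible.

Drn1 could also bind RNA, and it exceeds the substrate at the bottom of the series. Halving free RNA there would require a dissociation constant of roughly 50 nM or tighter. Such binding would distort the curve and shift the apparent Km upward, contrary to the stated assumption. Weaker binding, around 500 nM, would remove only about a tenth of the RNA. A separate carrier effect, in which Drn1 protects dilute Dbr1 from surface loss, should be small with BSA and Tween already present.

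The rates must also be truly initial. At low substrate, a constant fraction of RNA is consumed per second, and Drn1 doubles that fraction, so a late fitting window would compress the apparent stimulation. Fitting roughly the first 10% of conversion in each reaction avoids this. Any inner-filter attenuation at high RNA concentration affects both arms equally and cancels from their ratio.

The measured stimulation should therefore be about twofold at both the lowest and highest substrate concentrations. In v = kcat[E][S]/(Km + [S]), an unchanged Km makes the substrate term cancel between the two conditions. Drn1 doubles kcat/Km at the low end just as it doubles kcat near saturation, although the low-end ratio will be noisier.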